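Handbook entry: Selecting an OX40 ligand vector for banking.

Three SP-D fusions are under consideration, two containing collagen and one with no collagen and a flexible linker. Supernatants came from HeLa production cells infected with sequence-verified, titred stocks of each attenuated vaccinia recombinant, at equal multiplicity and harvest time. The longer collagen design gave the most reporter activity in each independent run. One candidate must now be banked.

1. Confirm where the protein came from. Rankings obtained by transfecting plasmids into infected cells can reverse, because collagen-containing fusions may express poorly once inserted into the genome. These supernatants already came from the recombinants, so that concern does not apply and ordinary selection is appropriate.
2. Read from each titration the dilution factor giving the same unsaturated reporter signal. This measures activity per volume, which combines how much protein is secreted with how well it works.
3. Compare those values across the independent infections. The lead should exceed the variation between runs, so that the choice does not rest on noise.
4. Check replication against the empty vector, as for any insert, because the banked virus must grow normally.
5. Bank the longer collagen design once these routine checks pass. Its output was measured in the form that will be used, and its collagen content gives no reason to prefer a less active candidate or build further viruses.
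6. Freeze reference supernatant so that later lots can be compared with this one.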